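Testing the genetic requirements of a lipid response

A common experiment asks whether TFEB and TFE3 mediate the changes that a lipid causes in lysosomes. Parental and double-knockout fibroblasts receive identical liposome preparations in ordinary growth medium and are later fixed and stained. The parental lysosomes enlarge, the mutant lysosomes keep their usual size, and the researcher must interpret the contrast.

The lipid must be internalized, and the deleted factors may influence that very step. Even when fed, these mutants can accumulate less dextran and no detectable liposomal cholesterol, so failed delivery can resemble protection. Published findings conflict, so check your own lines first. Across a dose series, measure cargo per milligram of protein in washed cells and subtract vehicle values. Then compare lysosomes at concentrations chosen separately to give both lines equal internal loads over the same period. If no tolerated doses achieve this, a role after uptake remains undetermined.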